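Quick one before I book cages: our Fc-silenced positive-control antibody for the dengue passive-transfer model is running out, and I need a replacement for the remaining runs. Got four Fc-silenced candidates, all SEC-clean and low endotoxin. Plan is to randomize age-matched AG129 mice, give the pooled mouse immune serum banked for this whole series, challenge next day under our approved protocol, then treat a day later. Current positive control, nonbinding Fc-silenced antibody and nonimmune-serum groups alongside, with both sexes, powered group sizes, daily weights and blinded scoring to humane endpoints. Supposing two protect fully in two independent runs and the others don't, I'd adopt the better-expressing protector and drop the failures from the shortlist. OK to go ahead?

What we need is an antibody that reliably protects in this particular model, so let's ask whether anything separates the selection runs from the runs it will later serve in.

The immune serum is the obvious suspect. An Fc-silenced antibody can protect both by neutralizing virus and by competing with enhancing antibodies, so its performance may depend on the serum's specificities and titer. A winner against one pool could fail against another. But we are using the pool banked for the whole series, so we are selecting against the competition the replacement will actually face.

Could a mild challenge make a weak candidate look fully protective? The nonbinding antibody group would reveal that by failing to become sick, while the nonimmune-serum group tells us whether disease depends on enhancement. The current positive control shows that rescue is achievable in the same run. Aggregates or endotoxin could distort outcomes between preparations, but both have been checked.

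The candidates might also differ in clearance or residual Fc receptor binding, so a failure need not mean poor neutralization, and a different dose might rescue it. That would matter if we were ranking epitopes or explaining mechanism. Here, a candidate that fails under our working conditions is an unsuitable control whatever the cause. Likewise, two complete protectors may have different margins of potency, but we aren't claiming they are equivalent. Full protection in two independent runs is reasonable evidence that either can do the job, and expression is a sensible tiebreaker when supply is the problem.

I'm fairly confident that none of these risks undermines the decision. Go ahead and book the cages as planned, and if the controls behave as expected and you get that outcome, adopt the better-expressing protector and drop the failures from the shortlist.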